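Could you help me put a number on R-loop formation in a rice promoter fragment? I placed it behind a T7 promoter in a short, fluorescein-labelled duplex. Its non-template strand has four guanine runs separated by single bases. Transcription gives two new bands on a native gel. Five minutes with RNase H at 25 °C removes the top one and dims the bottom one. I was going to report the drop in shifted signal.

Add both shifted bands in the lane without enzyme, divide by that lane's total DNA fluorescence and multiply by 100. Your fragment probably forms a tight G-quadruplex, and R-loops containing one can outlast a gentle digest. Reporting the drop would leave out all those survivors.

Back up the assignment with three extra lanes. In the first, swap GTP for 1 mM ITP plus 4 mM GMP, and expect neither band. In the second, use 7-deaza-GTP plus GMP, and expect to lose only the top band, whose quadruplex includes RNA. In the third, load untranscribed DNA folded in 100 mM KCl and 40% PEG-200 by cooling from 95 °C at 1 °C per minute. This quadruplex-only marker should run well below both bands. If these lanes conflict, look for labelled RNA in the survivor before counting it.

The evidence for resistance is mixed across labs and comes largely from model templates with thymine loops. Test your rice fragment by sampling digests over time at both 25 °C and 37 °C.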